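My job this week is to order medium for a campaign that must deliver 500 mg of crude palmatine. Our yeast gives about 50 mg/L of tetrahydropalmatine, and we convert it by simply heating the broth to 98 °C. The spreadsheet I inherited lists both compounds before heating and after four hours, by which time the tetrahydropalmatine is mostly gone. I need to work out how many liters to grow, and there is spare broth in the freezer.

In heated broth, substrate disappears long before palmatine finishes forming, so the spreadsheet's missing material may still become product. Thirty-six hours could give about four times as much, greatly shrinking my order. I will heat replicate capped aliquots, sampling at zero and every twelve hours until palmatine levels off within error. Net molar yield is plateau palmatine minus initial palmatine, all divided by initial substrate. I cannot assume it, as it ranges from around a third to 80%. Dividing 500 mg by the plateau titer in mg/L then gives my minimum volume.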